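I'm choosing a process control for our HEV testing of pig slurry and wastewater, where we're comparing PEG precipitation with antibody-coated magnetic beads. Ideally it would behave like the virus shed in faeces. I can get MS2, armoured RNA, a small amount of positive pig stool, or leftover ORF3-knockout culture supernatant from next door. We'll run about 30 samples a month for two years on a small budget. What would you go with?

I'd use the positive pig stool to measure HEV recovery, with MS2 as a cheap routine control. Stool supplies the non-enveloped particles you want to mimic, whereas anti-HEV beads won't capture MS2 or armoured RNA.

- Make a 10% stool suspension in PBS, clarify it, quantify it by RT-qPCR, and freeze single-use aliquots at -80 °C. One gram gives nearly 200 aliquots of 50 µL, enough for the comparison and a control per batch if the titre allows.
- Compare methods on split samples of each matrix, spiked and unspiked, since pig slurry often contains HEV already. Aim for a recovered Ct of about 27 to 30, well above the background level.
- Add MS2 to every sample, before precipitation for PEG and at lysis for beads, where it checks only extraction and inhibition. Armoured RNA can do that job too, but usually costs more.

I'd skip the knockout supernatant, since losing ORF3 doesn't guarantee naked virus. Some cell lines release very little of the mutant, while PLC/PRF/5 cells can release plenty, still wrapped in a membrane that hides the capsid from antibodies and would make bead recovery look falsely poor. You'd need to strip it (1% sodium deoxycholate for 2 hours at 37 °C, then ultrafiltration) and confirm capture, and even then secreted ORF2 protein can compete for the beads.

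Before committing, check that the beads capture your stool virus from buffer, and run extracts neat and at 1:10 to distinguish inhibition from poor recovery. If the stool is too weak, reserve it for the comparison and bank your first strongly positive faecal sample for routine use.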